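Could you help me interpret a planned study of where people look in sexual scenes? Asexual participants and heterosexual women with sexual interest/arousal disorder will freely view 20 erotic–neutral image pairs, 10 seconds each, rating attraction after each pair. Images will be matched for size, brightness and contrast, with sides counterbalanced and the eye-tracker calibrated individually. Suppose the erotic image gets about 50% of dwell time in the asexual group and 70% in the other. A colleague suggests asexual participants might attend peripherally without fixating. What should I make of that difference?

An eye-tracker records where gaze lands, and attention can shift without the eyes moving, so the colleague's mechanism is real. The question is whether it could produce a 20 percentage point gap. Over a 10-second trial, the groups would spend about five and seven seconds on the erotic image. For their attention to be equal, asexual participants would have to spend about two seconds per trial, or 40% of their time on the neutral image, covertly attending to the erotic one, over and above any such behaviour in the other group.

That is unlikely in this task. Sustained covert attention takes effort, and peripheral vision resolves faces and bodies poorly. When people can look freely for several seconds, their eyes generally follow their attention. The attraction rating also gives everyone a legitimate reason to look, and participants who already fixate the erotic image half the time have little need to inspect it surreptitiously. Brief peripheral glimpses will guide eye movements in both groups, but should not account for the gap.

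A separate consideration is that a 50% mean could combine people who prefer the erotic image with people who avoid it, or an early look followed by disengagement. That would affect whether the result can be described as indifference, although the group difference would remain. Individual dwell proportions and the time course within trials will show this from the same recordings.

The difference should therefore be read as a real difference in sustained visual attention. Heterosexual women with sexual interest/arousal disorder favour the erotic images, while asexual participants show no average preference. This is consistent with those images holding less interest for the asexual group, and the attraction ratings can help support that interpretation. Peripheral viewing is not a good reason to discount the result or redesign the study.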